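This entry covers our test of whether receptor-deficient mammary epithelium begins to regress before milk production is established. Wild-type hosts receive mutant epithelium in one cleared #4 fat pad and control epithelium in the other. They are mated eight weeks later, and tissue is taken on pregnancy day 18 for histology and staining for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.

1. Confirm which glands the question concerns. Explaining poor pup growth in a whole-body mutant requires both #3 and #4, because #3 can involute while #4 markers stay normal. Here, mutant epithelium exists only in the graft.
2. Collect the two #4 glands as usual, since thoracic glands contain only host tissue.
3. Fix and stain both together, so that processing cannot mimic a genotype effect.
4. Compare alveolar abundance and markers within each host, because her two grafts share the same hormones. Report the result for the grafted epithelium.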